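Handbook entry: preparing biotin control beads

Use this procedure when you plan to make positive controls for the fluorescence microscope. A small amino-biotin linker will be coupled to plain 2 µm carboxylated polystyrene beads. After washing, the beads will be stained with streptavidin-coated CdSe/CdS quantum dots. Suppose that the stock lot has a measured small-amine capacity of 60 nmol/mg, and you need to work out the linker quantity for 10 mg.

1. Use the stock lot's capacity as it stands. A fresh measurement is needed when oleate-capped dots are loaded into carboxylated polystyrene before conjugation, which costs about one-third to two-thirds of small-amine coupling. Here the dots arrive after the linker is attached, so the recorded value describes the very beads being coupled.
2. Multiply capacity by mass to find the available sites. For 10 mg at 60 nmol/mg, there are 600 nmol.
3. Prepare linker in excess to drive the reaction. A fivefold amount is 3 µmol.
4. Activate the beads for an hour with excess EDC/sulfo-NHS in MES buffer, pH 5, to form amine-reactive esters.
5. Move them promptly into pH 8 phosphate containing the linker, because the esters hydrolyze in water. Mix overnight.
6. Wash thoroughly, since leftover biotin would occupy the streptavidin and weaken staining.
7. Add the streptavidin-coated dots, rinse off unbound label to lower the background, and mount the beads as your positive control.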